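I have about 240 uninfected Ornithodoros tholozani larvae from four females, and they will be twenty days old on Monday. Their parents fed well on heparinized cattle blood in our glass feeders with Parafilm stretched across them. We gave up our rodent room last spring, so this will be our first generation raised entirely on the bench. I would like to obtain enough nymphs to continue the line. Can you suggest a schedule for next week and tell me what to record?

Most people would put the larvae on the parents' feeder for an hour. That is likely to leave them unfed, since at this stage they appear too small to attach through the film. Put them directly into the blood for a night instead. Although it sounds like a way to drown them, you can expect roughly nine in ten to survive.

Until Monday, maintain them at 25°C and 80% relative humidity without light. Twenty days falls within the working range of 14–32 days after hatching. Check that your heparinized blood will be no more than a week old and has a negative Borrelia PCR. Prepare housing tubes by making two holes in each lid and covering them from the inside with breathable tape.

On Monday evening, set out four 1.5 mL conical microcentrifuge tubes. Add 100 µL of blood and five larvae to each, and leave them overnight in a 35°C water bath. Write down the starting time. Keep to five per tube and a full night, because bigger groups and briefer immersions are unvalidated.

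On Tuesday morning, note the time and pipette away the blood. Wash the larvae in phosphate-buffered saline three times and dry them on tissue. Place the engorged ones in the housing tubes, one apiece, and restore their previous conditions. Any that are still flat can have another meal a week later.

Record engorged and dead larvae out of the twenty exposed, then moults out of the number engorged. These settings work but may not be the best, so scale up when first-stage nymphs emerge. Watch the age of the reserve while you wait, as it reaches day 32 twelve days after Monday.

The new nymphs can use your glass feeders, provided you prick the Parafilm with a 23-gauge needle so that they touch blood.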